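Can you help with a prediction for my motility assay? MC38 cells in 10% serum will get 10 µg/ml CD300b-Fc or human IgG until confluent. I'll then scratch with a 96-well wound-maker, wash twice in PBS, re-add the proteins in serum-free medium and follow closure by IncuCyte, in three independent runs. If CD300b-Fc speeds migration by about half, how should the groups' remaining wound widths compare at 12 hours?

Faster migration should leave a narrower wound in the CD300b-Fc wells, with their edges having advanced about 1.5 times as far as those in the IgG wells.

Cell division also helps fill a scratch, so an effect of CD300b-Fc on growth could in principle exaggerate or mask that difference. To do so, it would have to produce substantially different cell numbers between the groups during the measurement. Your design leaves little room for that. Both groups start as confluent monolayers, the washes remove the serum, and you read at 12 hours. MC38 cells take very roughly 15 to 24 hours to double even in full serum, and divide more slowly without it. Some will finish cycles already under way, but that happens in both groups, and early closure comes mainly from edge cells spreading and crawling. Any difference in division should be small beside a 50% change in speed.

As a rough illustration, if the wounds start at 750 µm and the controls close by 200 µm, treated wounds should close by about 300 µm. That leaves 550 µm with IgG and 450 µm with CD300b-Fc. The remaining width is only about 18% smaller in this example, because the 50% applies to distance travelled.

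The straightforward prediction holds: at 12 hours, the CD300b-Fc wounds should be narrower by about half the distance that the controls have closed.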